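A culture buffer is there to hold acidity steady while bacteria grow. Yet concentrated MES, a natural choice for acidic cultures, can cut Bacillus subtilis's output of soap-like lipopeptides, possibly through the compound itself or an impurity. Low pH then looks unproductive. An ingredient supplied in bulk can create an effect that we attribute to the variable under study.

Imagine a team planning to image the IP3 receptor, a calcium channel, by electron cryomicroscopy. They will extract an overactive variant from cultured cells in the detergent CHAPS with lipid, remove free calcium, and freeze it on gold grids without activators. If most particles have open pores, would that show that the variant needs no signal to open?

Here the bulk ingredient is detergent, and the mutation would receive the credit. There is a close precedent. In the related ryanodine receptor, such preparations can leave a sensitized mutant mostly open, probably because of CHAPS, although it rests closed in membranes and the normal protein stays shut in both settings. For the IP3 receptor this is only a suspicion, and even the direction needs testing.

The team should therefore hold off. They should image normal protein with identical detergent, buffer, grids and processing, then record currents from both proteins in membranes, at rest and under gentle stimulation. Stimulated activity is the better guide to how the images should rank. A variant that is quiet at rest but unusually responsive should be described as easier to open, whatever its open fraction on the grid.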